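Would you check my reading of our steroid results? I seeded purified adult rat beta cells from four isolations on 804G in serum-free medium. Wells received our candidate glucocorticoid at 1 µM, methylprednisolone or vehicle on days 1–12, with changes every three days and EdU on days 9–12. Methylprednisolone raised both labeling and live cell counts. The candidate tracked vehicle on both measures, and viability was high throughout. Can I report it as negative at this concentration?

Yes, you can. A negative becomes doubtful when first dosing is delayed, because these cells can lose their glucocorticoid response by day 6 while staying viable. Your treatment began on day 1, and methylprednisolone worked on that same schedule, so that concern does not apply.

Analyze the data as usual, with each isolation as one replicate. Give the candidate's paired differences from vehicle, with confidence intervals, for labeling and live counts, and show the positive control alongside. Report no detectable increase in proliferation at 1 µM over days 1–12.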